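A hasty reader takes a weak metabolite signal to mean that the serum held little. Yet when proteins are precipitated with solvent and no prior acid, metabolites attached to them probably leave in the discarded solid. Acidifying the liquid afterward brings nothing back.

A faint band on a worm protein blot can deceive in the same way. Without detergent, the spin that clears debris also removes membrane-bound protein, and the share removed can differ between strains. A protein that has merely moved appears scarce, even beside a steady loading control. Both measurements describe only what preparation spared.

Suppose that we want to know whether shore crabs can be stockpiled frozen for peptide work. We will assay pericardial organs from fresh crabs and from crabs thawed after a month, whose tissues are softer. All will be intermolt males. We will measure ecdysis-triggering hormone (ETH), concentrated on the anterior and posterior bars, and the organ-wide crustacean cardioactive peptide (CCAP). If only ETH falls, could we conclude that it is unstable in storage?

Match the parts before answering.

| Part | Serum | Worms | Crabs |
|---|---|---|---|
| Selective step | Precipitation | Clearing spin | Dissection |
| Left behind | Probably bound metabolites | Membrane proteins | Torn bars |
| False reading | Little metabolite | Less protein | Decayed ETH |

Thawed organs may tear more readily, which would lower their ETH without any chemical decay, and we might abandon a usable storage method. That effect of thawing is a suspicion to test. No change of extraction chemistry would help, since the missing tissue never enters the tube.

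The point to learn is that losing the ETH-rich bars can by itself mimic about 95% depletion. Steady CCAP is no defense, because a recovery control must occupy the same regions as its target. Score the bars before extraction, compare only complete organs, and report exclusions for each group. Also trim the bars from some fresh organs. If that reproduces the drop, unscored samples cannot demonstrate instability.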